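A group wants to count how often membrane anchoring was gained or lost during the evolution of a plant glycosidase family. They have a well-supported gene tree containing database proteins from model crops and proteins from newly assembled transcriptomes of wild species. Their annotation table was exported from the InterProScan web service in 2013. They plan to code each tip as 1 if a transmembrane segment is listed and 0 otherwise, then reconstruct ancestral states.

The count depends on the tip states, so consider what produces a zero. A real anchor is reported only if the submitted sequence contains it, the predictor's result is included, and the predictor detects it. A blank supports solubility only when the sequence is complete and the prediction was actually made.

Around 2013, the service could omit transmembrane predictions for exact UniProt matches while reporting domains normally. Licensing was the stated reason. The likely route is that recognized sequences received stored results lacking TMHMM, while unfamiliar ones were calculated afresh. This would explain why altering one residue restored the helices.

It follows that an anchored crop protein could score 0 while its equally anchored wild ortholog scores 1. The reconstruction would turn database membership into an evolutionary event. Every tip therefore needs the same calculation.

1. Recode archived zeros as unknown wherever the sequence might have matched UniProt, regardless of its source.
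2. Run TMHMM and SignalP directly on all original sequences. This is the step that removes the bias. Retain the domain matches.
3. If restricted to InterProScan, turn off precalculated lookup and verify that both predictors are available. Otherwise, substitute one residue conservatively in a working copy, avoiding termini, hydrophobic segments and catalytic motifs. Coordinates are preserved. Log the edit and keep it out of the tree alignment. A new header will not suffice.
4. Test that route with a known UniProt membrane protein, edited and unedited. Helices confined to the edited copy confirm the omission. This matters because the evidence is a practical observation, and versions may differ.
5. Compare termini with homologs and transcripts, leaving truncated negatives unknown.
6. Examine helix positions so that cleaved signal peptides are not scored as anchors.
7. Assign 1 to supported anchors and 0 to complete, freshly tested negatives. Then reconstruct ancestral states, treating the remainder as missing data.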